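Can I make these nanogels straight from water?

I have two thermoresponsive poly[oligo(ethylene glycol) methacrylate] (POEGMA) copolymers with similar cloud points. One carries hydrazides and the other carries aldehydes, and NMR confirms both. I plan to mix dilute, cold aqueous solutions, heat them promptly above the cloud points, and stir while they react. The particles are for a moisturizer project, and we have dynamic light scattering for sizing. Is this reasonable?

Both of your reactive groups are attached to polymer chains, so co-aggregation brings them together. Go ahead in water.

Trouble arises when acrylate-bearing POEGMA relies on a small dithiol and an amine, which probably stay largely outside the collapsing chains. That chemistry calls for dissolving everything in tetrahydrofuran and dripping it into hot water. You have no small crosslinker to leave behind.

Mix, heat and hold as planned, then measure size and scattering intensity hot, cooled below both cloud points, and reheated. Crosslinked particles will swell and shrink again.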